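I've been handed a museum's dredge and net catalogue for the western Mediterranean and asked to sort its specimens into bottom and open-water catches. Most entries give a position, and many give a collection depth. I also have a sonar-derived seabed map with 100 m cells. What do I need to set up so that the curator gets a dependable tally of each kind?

Simply deleting entries deeper than the map could gut this catalogue. In pooled northern European records, about half of those with depths fall beneath their cell's seabed, although a coarse contour screen catches very few. That figure isn't established for Mediterranean collections, and labs get differing results, so I need my own count. I'll draw random entries with depths and tally bottom dwellers and other taxa before and after the cell comparison, allowing for stated accuracy. I'll run the contour screen first, give the curator both losses separately, and keep mismatches flagged outside the tally.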